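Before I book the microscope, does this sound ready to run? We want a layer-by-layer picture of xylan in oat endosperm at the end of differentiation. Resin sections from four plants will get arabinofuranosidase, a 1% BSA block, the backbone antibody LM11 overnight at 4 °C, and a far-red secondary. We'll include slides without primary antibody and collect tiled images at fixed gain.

One assumption runs through your plan, which is that the same site is equally reachable in every tissue. When a target carries different decorations in different places, the most heavily covered population looks the smallest. Vaccine researchers encounter this with HIV envelope protein, which can be plentiful on cells yet hardly stain because a sugar chain overhangs the antibody's site.

Your enzyme takes away one decoration, arabinose, and the brighter aleurone will make it seem that the job is done. However, the three or four layers underneath will stay nearly blank, and your control won't tell you that they contain xylan. They label strongly after NaOH, most likely because it removes acetyl groups, although alkali loosens walls in other ways too.

Add an alkali series before you book. Swell the sections with 2 M urea for 30 minutes and wash well in PBS. Try 0.1 M NaOH at room temperature for 30–60 minutes, then vary time and concentration to find the mildest conditions that give a plateau without lifting the sections. Wash until neutral, for example three times for five minutes, and continue from your blocking step. Keep adjacent enzyme-only and buffer-only sections for comparison, but build your picture from the NaOH slides.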